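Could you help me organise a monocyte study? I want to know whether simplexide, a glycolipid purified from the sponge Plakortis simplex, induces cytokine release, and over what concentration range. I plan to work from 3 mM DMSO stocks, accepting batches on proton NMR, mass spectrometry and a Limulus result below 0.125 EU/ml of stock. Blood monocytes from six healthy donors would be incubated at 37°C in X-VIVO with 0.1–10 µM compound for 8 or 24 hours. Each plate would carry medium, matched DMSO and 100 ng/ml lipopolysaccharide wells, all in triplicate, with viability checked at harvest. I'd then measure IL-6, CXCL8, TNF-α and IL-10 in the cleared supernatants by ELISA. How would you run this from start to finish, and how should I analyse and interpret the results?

My first thought is endotoxin, since monocytes respond to roughly 10 pg/ml. At 10 µM, though, the stock is diluted 300-fold, leaving under about 0.0004 EU/ml, or 0.04 pg/ml. That is over a hundredfold too little, provided spike recovery shows the Limulus assay works with this stock. DMSO reaches 0.33%, which is usually tolerated, and I'd equalise it across doses.

Could the compound run short? A 200 µl well at 10 µM holds 2 nmol, roughly ten billion molecules for each of 100,000 cells, so dispersion matters more than supply. A long-chain glycolipid may aggregate, which would more likely shift apparent potency than erase a response. I'd warm the stock, mix it rapidly into warm medium and check for precipitate.

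The ELISAs can saturate, because standards often end around 0.5–2 ng/ml while stimulated IL-6 and CXCL8 can reach tens of ng/ml or more. Piloting neat, 1:10 and 1:100 samples, and diluting further if needed, prevents a false plateau.

I'd therefore run your plan as proposed. I'd isolate monocytes magnetically from fresh mononuclear cells, check CD14 purity, seed as above and rest them for an hour or two. Then I'd add 0.1, 0.3, 1, 3 and 10 µM compound and your controls, using separate plates for each time. At harvest I'd check viability, clear the supernatants and freeze them at −80°C. After interpolating in-range readings, I'd average triplicates and compare log concentrations with vehicle, treating donor as the repeated unit and fitting an EC50 only if there is a plateau. Lipopolysaccharide should give strong TNF-α at 8 hours and more IL-10 by 24. A dose-dependent rise across donors with preserved viability would show that your simplexide induces that cytokine and define its active range. Flat curves alongside a good lipopolysaccharide response would mean no detectable induction up to a nominal 10 µM.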